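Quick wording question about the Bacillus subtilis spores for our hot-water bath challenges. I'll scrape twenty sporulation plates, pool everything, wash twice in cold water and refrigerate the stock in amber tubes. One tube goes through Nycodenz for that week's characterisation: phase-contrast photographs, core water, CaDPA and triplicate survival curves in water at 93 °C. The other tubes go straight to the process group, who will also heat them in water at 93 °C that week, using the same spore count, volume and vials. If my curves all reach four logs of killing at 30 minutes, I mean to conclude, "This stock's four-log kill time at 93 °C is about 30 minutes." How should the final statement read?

I need the sentence to describe what actually went into the bath. Pooling twenty plates evens out plate differences, so any tube should represent the stock at the moment it is filled. Both groups heat in water at 93 °C with matching counts, volumes and vials, which leaves little room for different warm-up times. A few days of refrigeration should hardly change dormant spores, and amber tubes do no harm.

But my tube then goes through Nycodenz, and theirs don't. The gradient selects dense, phase-bright spores and removes vegetative cells, germinated spores and debris that two water washes can leave behind. Density is also tied to core water content, which strongly influences wet-heat resistance. So the one step that differs could select on the very property I'm reporting.

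Would that really move a four-log time? Vegetative cells and germinated spores would die almost at once at 93 °C, and if they contribute to the starting count, the unpurified material reaches four logs sooner. That effect is small unless they are abundant. Clumps held together by debris could instead distort the counts and stretch the curve, and an endpoint of one survivor in ten thousand is sensitive to a small minority. The two preparations may well agree, but I can't give the size or direction of any gap. My photographs, core water and CaDPA all describe the purified fraction, so they can't settle it.

The triplicates likewise show repeatability for that one preparation. Provided the curves cross four logs near 30 minutes, the number stands, and it is the words "this stock" that reach too far.

I'll write: "Nycodenz-purified spores from this stock showed a four-log reduction after about 30 minutes in water at 93 °C (triplicate curves, one preparation). The water-washed stock supplied to the process group was not tested here, and its kill time may differ." I'm confident in that scope, while a real difference remains only a risk.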